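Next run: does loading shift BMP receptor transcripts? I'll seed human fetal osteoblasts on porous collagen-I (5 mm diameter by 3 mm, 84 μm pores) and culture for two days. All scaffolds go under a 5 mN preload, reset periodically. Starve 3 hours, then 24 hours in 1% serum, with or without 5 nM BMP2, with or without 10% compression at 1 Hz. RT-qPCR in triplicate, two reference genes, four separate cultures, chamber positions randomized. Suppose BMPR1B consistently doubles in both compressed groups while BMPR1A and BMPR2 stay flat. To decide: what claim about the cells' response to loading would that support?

Each compressed group has a control with the same scaffold, preload, serum and BMP2 exposure, so the difference tracks cyclic loading. A doubling is about one qPCR cycle, which is credible when it repeats across four cultures against two stable reference genes.

Could a day of compression instead be damaging the scaffold or shaking cells loose? Ten percent of 3 mm is 0.3 mm, a modest deformation that a hydrated porous collagen sponge takes up mainly by bending its pore walls. Resetting the preload accommodates any settling, and the cells have had two days to attach and spread. Losing some would reduce target and reference RNA together. To double BMPR1B through selective loss, roughly half the cells or more would have to go, almost entirely those expressing little of it, which is implausible under this regimen. General damage or redistribution is also a poor explanation for one receptor rising reproducibly while two others stay flat. I can read this as a response to loading.

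The rise appears with and without BMP2, so it doesn't need added ligand. The supported claim is that 24 hours of 10% cyclic compression at 1 Hz raises BMPR1B mRNA about twofold in human fetal osteoblasts on collagen scaffolds, independently of added BMP2, with no detectable change in BMPR1A or BMPR2.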